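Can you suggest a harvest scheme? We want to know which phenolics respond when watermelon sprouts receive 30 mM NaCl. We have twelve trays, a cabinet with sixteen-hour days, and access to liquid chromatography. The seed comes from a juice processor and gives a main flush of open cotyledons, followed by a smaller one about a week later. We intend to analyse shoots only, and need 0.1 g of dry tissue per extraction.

Two flushes mean that each experimental unit contains two recognisable populations. Measure such populations together, and what happens in one can be weakened or overturned by the other. In DNA delivery work, an inhibitor aimed at the few cells that take up DNA can increase the overall signal, probably because it damages the many remaining cells and lets DNA seep in.

Nothing need leak in your trays, but the main flush could similarly drown out a response in the smaller one, leaving you to call a responsive compound unaffected. Salt might also change the sizes of the flushes and mimic a chemical response.

Picking at a uniform stage may not protect you. Early and late melon sprouts at that same stage can differ in phenolics by more than the salt effect, and answer salt differently. I would suspect this in watermelon until you have checked.

Time about 200 seeds to fix two harvest windows, and sow enough for the smaller flush to supply an extraction from every tray. Take only fully expanded sprouts, counting and excluding overgrown ones. Count, weigh and freeze-dry each flush separately. Then analyse each compound with salt, flush and their interaction as fixed effects and tray as random, and report the salt response and mass share of each flush.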